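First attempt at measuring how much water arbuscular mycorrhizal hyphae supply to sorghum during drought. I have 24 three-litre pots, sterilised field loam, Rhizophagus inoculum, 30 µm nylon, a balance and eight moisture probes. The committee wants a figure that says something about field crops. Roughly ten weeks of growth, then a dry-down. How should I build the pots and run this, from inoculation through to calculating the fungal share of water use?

I would build two-compartment pots and compare intact with severed hyphae, because inoculation also changes plant size. For field relevance, you also need an undivided-soil baseline. Air gaps block flow, and drying loam can lose contact even with plain mesh, so hyphae may only restore flow that field soil allows anyway. Use eight inoculated intact pots, eight inoculated pots severed at dry-down, and eight uninoculated pots, in randomised blocks.

Give each a removable, lidded 400 mL soil chamber that slides into a fixed sleeve. Face both chamber and sleeve with 30 µm nylon, separated by a 2 to 3 mm air gap to stop wicking. Pack the loam uniformly at field density, and keep phosphorus low. Put inoculum beneath one seedling per pot at the supplier's rate, giving controls autoclaved inoculum and all pots a microbial filtrate free of spores.

Grow for ten weeks at about 28/22 °C, keeping both compartments moist. Check colonisation in small cores at week six, and build a spare or two if possible to confirm hyphae cross.

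Meanwhile, saturate replicate fungus-free 5 cm cores, half with your barrier at mid-height. Let them evaporate, weighing twice daily and logging borrowed tensiometers 1.25 cm above and below mid-height. With a retention curve, these predict chamber moisture (lower sensor) from root-side moisture (upper), roughly and only within tensiometer range.

Before dry-down, bring chambers to field capacity, drain the gaps, and cover the soil. Pass a blade through the gaps of severed pots, repeating every two days. Weigh whole pots daily for 10 to 14 days, replacing enough water on the root side to dry all plants at the same rate. Weigh chambers only when filling and at harvest, since removal breaks hyphae. Calibrate the probes in your soil and put them in four intact and four severed chambers to estimate starting water and follow its loss. At harvest, oven-dry soil from both sides separately, weigh shoots, and check for root intrusion.

The fungal share in this apparatus is chamber loss in intact pots minus that in severed pots, divided by intact plants' transpiration over the same period. For example, 30 mL out of 1,500 mL is 2%. Report a confidence interval, since the difference may be small. Deuterium labelling can confirm that the water reaches the plant.

Tell the committee that, provided controls match the barrier prediction, only drying beyond the no-barrier prediction suggests extra supply in undivided soil. Field sorghum roots much deeper, so a crop figure needs a field trial.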